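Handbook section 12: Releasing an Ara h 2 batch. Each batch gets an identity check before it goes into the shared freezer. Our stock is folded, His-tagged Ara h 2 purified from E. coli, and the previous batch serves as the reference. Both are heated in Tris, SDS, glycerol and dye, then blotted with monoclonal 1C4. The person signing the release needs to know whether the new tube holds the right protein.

1. Check the source. Natural Ara h 2 from roasted peanuts can be invisible to 1C4 unless reduced. Both batches here are recombinant, which it detects either way.
2. Keep the usual buffer and load 2 µg per lane, since this material needs no DTT for detection.
3. Blot and probe as normal. Sign off if the new band matches the reference, because recognition at the expected size supports identity.
4. Record the source on the release form, because success with recombinant protein does not validate these conditions for peanut-derived samples.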